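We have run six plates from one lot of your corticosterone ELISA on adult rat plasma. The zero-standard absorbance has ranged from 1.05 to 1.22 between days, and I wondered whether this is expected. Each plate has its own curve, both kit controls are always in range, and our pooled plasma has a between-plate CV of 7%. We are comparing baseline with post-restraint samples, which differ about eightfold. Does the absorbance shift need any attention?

No, that shift is normal and needs no attention. A zero-standard absorbance of 1.05 to 1.22 is ordinary day-to-day variation for a competitive ELISA, usually reflecting small differences in room temperature, incubation time and substrate development.

Those differences affect standards and samples together, so running a curve on each plate accounts for them. Your in-range controls and 7% between-plate CV show that this is working, and that much variation is very small beside an eightfold response. There is no need to rerun any plates or apply a correction.

Carry on as you are, keeping each rat's baseline and post-restraint samples on the same plate and spreading any treatment groups across plates. If the post-restraint samples fall near the high-concentration end of the curve, dilute them further so that they read in the middle, roughly 20 to 80% of zero-standard binding, where precision is best.

I would only investigate if the zero standard began falling steadily from run to run, a kit control went out of range, or the pool drifted beyond its usual spread. In that case, check conjugate and substrate storage first. Keep some single-use aliquots of your pooled plasma, as they will make it easy to compare lots when you reorder.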